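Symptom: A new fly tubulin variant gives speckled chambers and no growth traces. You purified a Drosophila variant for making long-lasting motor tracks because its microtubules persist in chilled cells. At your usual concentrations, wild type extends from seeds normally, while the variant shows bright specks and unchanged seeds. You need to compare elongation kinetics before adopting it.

Remedy: The variant may be assembling in solution, which fresh seeds will not fix. Titrate it alone, continuing far below the lowest concentration that supports wild-type growth. If the usable ranges are separate, compare slopes of growth rate versus concentration. Only if no concentration works, combine it equally with wild type and compare against pure wild type at identical totals. Pick totals whose wild-type share cannot grow alone, and check that in a separate chamber. Evidence for this fallback is limited, so replicate it and attribute the rates to the blend.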